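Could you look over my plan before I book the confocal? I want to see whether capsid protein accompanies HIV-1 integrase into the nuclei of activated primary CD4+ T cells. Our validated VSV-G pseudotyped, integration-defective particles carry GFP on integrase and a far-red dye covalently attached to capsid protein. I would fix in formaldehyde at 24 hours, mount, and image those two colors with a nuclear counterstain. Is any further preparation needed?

No, your plan is sound. Extra preparation matters when antibodies must find nuclear capsid. Your cells would then need both a 2-hour pulse of 15 µM PF74 before fixation and 10 minutes in ice-cold methanol after it, where HeLa-derived cells manage with either.

Your dye is already on the protein, so it shines whether or not an antibody could get there. PF74 would only risk relocating or opening the capsids you want to observe. Skip both treatments, fix as planned, and measure far-red intensity at each nuclear GFP spot.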